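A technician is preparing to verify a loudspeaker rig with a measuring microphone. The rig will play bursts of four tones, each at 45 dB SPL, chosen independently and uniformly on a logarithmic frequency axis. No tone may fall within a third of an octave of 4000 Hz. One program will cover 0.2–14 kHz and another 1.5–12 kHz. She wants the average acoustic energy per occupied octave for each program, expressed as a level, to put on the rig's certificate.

Question 1. Does she need the large allowance associated with narrowing a random-tone masker?

She does not. That allowance applies when people must detect a signal inside the narrowed band. Their thresholds average about 20 dB higher with three octaves than with six, so a staircase set by density alone can start too low. Her programs look just like those maskers, but the quantity she wants is energy at a microphone. It follows from the number of tones, their levels and how they are distributed, regardless of how hard a listener would find the task. Ordinary density arithmetic is the right tool.

Question 2. How should she calculate the two values?

She first sums the powers of the four tones. Both programs give 45 + 10 log10(4), or about 51.0 dB SPL while the bursts are on.

Next she converts each range to octaves. The wide program spans log2(14 / 0.2), or 6.13 octaves, and the narrow one spans log2(12 / 1.5), or 3.00 octaves. Removing the empty two-thirds of an octave leaves 5.46 and 2.33 octaves.

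Because the draws are uniform in log frequency, the average level per occupied octave is the total level minus 10 log10(width). The wide program therefore gives about 43.6 dB SPL and the narrow one about 47.3 dB SPL. As a check on the subtraction, 10 log10(5.46 / 2.33) is 3.7 dB.

Question 3. What should she expect from the microphone, and what goes on the certificate?

Single bursts will vary, so she should average power over many of them, treating silent intervals consistently and allowing for any part of an analysis band that falls in the gap. She should expect an unchanged total level and nearly 4 dB more per occupied octave with the narrow program. She should verify the rig against 43.6 and 47.3 dB SPL per octave and certify it without any perceptual correction.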